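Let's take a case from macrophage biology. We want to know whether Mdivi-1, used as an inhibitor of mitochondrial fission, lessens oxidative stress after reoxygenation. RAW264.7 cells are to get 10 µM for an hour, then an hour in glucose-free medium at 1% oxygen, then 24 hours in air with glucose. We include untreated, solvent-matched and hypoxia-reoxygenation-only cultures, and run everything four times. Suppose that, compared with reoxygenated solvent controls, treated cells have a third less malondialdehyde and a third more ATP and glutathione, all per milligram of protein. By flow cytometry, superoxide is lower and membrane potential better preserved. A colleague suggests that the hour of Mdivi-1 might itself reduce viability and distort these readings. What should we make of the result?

Your colleague's concern would require Mdivi-1 to kill enough cells to leave a healthier-looking surviving population, or to distort the protein denominator. To shift these readings by a third, that loss would have to be substantial and selective. An hour at 10 µM is a mild exposure that cultured cells generally tolerate, so this is unlikely. The pattern also argues against it: injured cells usually lose ATP, glutathione and membrane potential, whereas yours retain more of each. Normalising to protein largely accounts for differences in cell number, and the flow measurements agree without relying on that denominator. Your existing protein yields and flow scatter plots should reveal any major loss.

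A separate question is how the drug acts. Mdivi-1 is not specific for Drp1 and can inhibit complex I, which could itself reduce superoxide production on reoxygenation. That inhibition is more prominent at several times your concentration, although some contribution is possible. It would change the explanation for the protection without making the protection any less real.

I would take the result at face value: compared with matched solvent, Mdivi-1 pretreatment lessens oxidative stress and preserves mitochondrial function in reoxygenated RAW264.7 cells. Toxicity from that hour is not a persuasive alternative. You would need mitochondrial morphology and a genetic test of Drp1 only if you want to go further and claim that reduced fission is responsible.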